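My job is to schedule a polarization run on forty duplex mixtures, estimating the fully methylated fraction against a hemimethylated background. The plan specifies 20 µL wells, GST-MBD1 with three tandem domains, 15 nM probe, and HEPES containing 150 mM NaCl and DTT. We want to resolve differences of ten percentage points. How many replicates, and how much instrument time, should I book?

The replicate count depends on the gap between my two endpoints, and that gap comes from a binder with several linked gripping sites. Such a binder can hold even the wrong partner tightly, probably because weak charge attractions reinforce one another. The signal then looks strong while carrying little information.

Here the three domains could hold hemimethylated DNA about as well as fully methylated DNA. All forty mixtures would read alike, and more replicates would only make me more confident of a false sameness.

At 150 mM NaCl, this construct can have essentially no methylation preference, whereas 400 mM NaCl with 1.5 µM reader can separate this pair. Not every lab finds the same, so my first booking is a pilot. I'll titrate both pure probes to several micromolar reader at 150, 300 and 400 mM, and fit the two dissociation constants. I want a large ratio between them, with the preferred probe still approaching saturation, and I'll set the reader near their geometric mean.

Next I'll read standards containing 0–100% fully methylated probe after 10–15 minutes and check that they fall on a line. Only then will I use their slope and scatter to calculate the replicates and book the main run.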